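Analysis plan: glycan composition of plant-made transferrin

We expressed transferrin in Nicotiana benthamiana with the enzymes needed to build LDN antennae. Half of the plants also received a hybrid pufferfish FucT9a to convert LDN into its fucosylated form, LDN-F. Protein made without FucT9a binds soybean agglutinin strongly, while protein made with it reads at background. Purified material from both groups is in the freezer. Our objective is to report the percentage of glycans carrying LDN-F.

We will calculate this percentage from mass spectra. The lectin result suggests that little accessible LDN remains, but binding disappears both when fucose masks GalNAc and when GalNAc is absent. Hybrid FucT9a can yield substantial fucosylated terminal GlcNAc alongside limited LDN-F, so equating signal loss with conversion would inflate our answer.

1. We will run an anti-LDN-F blot on both preparations. Weak staining of the FucT9a material will point to side products. Clear staining will establish presence only, since minor motifs can stain well.

2. We will release glycans with PNGase A, label them with anthranilic acid, and record negative-mode spectra before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion. This removes unfucosylated antennae and spares both fucosylated products.

3. We will assign peaks using m/z ≈ 1030 + 203 × antennary HexNAc residues + 146 × fucoses + 132 × xyloses. The decisive pair, on a core with xylose and fucose, is fucosylated GlcNAc at 1657 and single LDN-F at 1860. Signal at 1714 will count as LDN-F without core fucose only if it resists digestion, because LDN and two terminal GlcNAcs share that mass.

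4. We will divide each product's intensity by total glycan intensity after digestion. We will accept these shares if the control without FucT9a digests completely and the preparations rank as they do on the blot.

5. We will report fucosylated GlcNAc separately, noting that it could contribute to binding by fucose-recognizing receptors. If spectra are unavailable, our description will be qualitative, with no ratio.

If LDN-F is scarce, we will try Schistosoma mansoni FucTD or FucTE. These also suppress lectin binding but should give mostly LDN-F without detectable side product. That expectation rests on semiquantitative evidence from one carrier in one host, so we will measure any new preparation in the same way.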